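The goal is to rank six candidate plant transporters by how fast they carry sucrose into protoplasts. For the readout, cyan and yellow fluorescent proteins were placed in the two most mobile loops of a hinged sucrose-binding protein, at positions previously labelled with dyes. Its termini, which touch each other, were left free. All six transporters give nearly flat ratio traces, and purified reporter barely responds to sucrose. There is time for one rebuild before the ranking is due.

Likely cause. The purified reporter fails too, so the traces cannot yet rank transporters. A position that accommodates a dye may not accommodate a protein of roughly 27 kDa, and two such insertions can impair folding or closure. The touching termini deserve the rebuild. Transfer depends on fluorophore angle as well as spacing, so ends that stay together can still give a good response, probably through reorientation.

Remedy.

1. Restore the uninterrupted binding protein and assemble donor–linker–binding protein–linker–acceptor with swappable fluorophore cassettes.
2. Gather native and circularly permuted forms of each colour and build every combination. Five of each makes 25. Resist shortlisting, because the structure will not tell you which angles work.
3. Collect complete emission spectra without sucrose and at saturation. Include an established sensor with its own ligand as a control.
4. Advance clones whose donor and acceptor peaks repeatedly change in opposite directions. A drop in FRET is as acceptable as a rise. Discard clones that merely brighten or dim.
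5. Set each linker independently to three, five or seven residues. Leave rigid polyproline linkers until last.
6. Measure donor lifetime τ and calculate E = 1 − τ(sensor)/τ(donor alone). The shift may be only a few tenths of a nanosecond and must reverse when sucrose is removed.
7. Titrate purified sensor with sucrose, likely competitors such as maltose and glucose, and mixtures. The fusion may not retain its parent's selectivity.
8. Recalibrate in the protoplast cytosol, where affinity and signal range may differ. Then convert ratios to concentrations and compare initial uptake rates within the sensor's responsive range, allowing for transporter expression.

Limits. The advantage of terminal fusion has little comparative evidence behind it, so let step 4 test it for your protein. If the library fails, or binding requires free termini, try exposed loops remote from the pocket.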